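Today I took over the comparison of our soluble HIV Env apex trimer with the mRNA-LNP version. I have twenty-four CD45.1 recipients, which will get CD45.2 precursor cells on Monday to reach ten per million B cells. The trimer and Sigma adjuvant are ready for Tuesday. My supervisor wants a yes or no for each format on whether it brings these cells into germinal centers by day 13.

I should inject the protein intraperitoneally and read the spleen. Each mouse will receive 10 μg in 100 μL of PBS, mixed with 100 μL of adjuvant for at least 25 minutes. The mRNA stays intramuscular, with inguinal nodes collected.

Putting both in the leg would make a tidier figure, but this protein formulation hardly primes such scarce cells from there, and I could report a wrong "no." I'll assign intramuscular protein to a third group only. That control also lets me check the route effect, which has limited evidence behind it.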